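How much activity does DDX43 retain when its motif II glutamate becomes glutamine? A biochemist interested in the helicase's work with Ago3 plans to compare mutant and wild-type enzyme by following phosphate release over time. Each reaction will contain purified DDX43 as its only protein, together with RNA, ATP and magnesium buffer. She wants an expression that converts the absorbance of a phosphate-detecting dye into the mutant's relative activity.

First identify what generates the signal. E→Q causes trouble when it is assumed to trap a partner: in pull-downs lacking added ATP, DDX43 E→Q yields less Ago3 than wild type. Here DDX43 is the only protein, so there is no partner to lose, and the conventional assay applies. Magnesium stays because hydrolysis requires it.

Each ATP hydrolyzed releases one phosphate. With enzyme concentration E and turnover rate k, the phosphate concentration early in the reaction is

P(t) = P₀ + (kE + b)t,

where b is the rate without enzyme. Within the dye's linear range, absorbance is A = A₀ + cP, with c obtained from phosphate standards. The slope of absorbance against time is therefore s = c(kE + b), and an enzyme-free blank has slope s₀ = cb. Subtracting gives

k = (s − s₀)/(cE).

At equal enzyme concentrations, c and E cancel, leaving

relative activity = (mutant slope − s₀)/(wild-type slope − s₀).

Run both enzymes with identical magnesium, ATP and RNA as planned, fit the initial slopes, and report this ratio.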